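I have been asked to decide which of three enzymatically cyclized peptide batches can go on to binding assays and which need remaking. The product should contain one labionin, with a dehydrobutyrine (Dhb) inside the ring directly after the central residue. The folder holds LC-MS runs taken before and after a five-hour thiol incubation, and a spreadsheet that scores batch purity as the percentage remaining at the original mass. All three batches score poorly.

Before I reject anything, I need to know what a perfect batch would score. The spreadsheet assumes that correct product ignores thiol. Yet labionin formation can activate the adjacent Dhb despite the quaternary carbon beside it, probably by distorting it. Even mild β-mercaptoethanol treatment could consume over 70% of good material in five hours.

I will therefore base release on structure. Iodoacetamide should add no 57.02 Da, and fragmentation inside the ring should be suppressed. Hydrolysis, derivatization and LC-MS must then show labionin, since lanthionine plus dehydroalanine has the same intact mass.

The activation is known from only one scaffold, so I will also check ours. I will incubate 10 µM peptide with 10 mM β-mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C, and measure the +78.01 Da species at one and five hours. Assuming similar ionization, f = adduct/(adduct + unreacted), and k = −ln(1 − f)/t should agree at both times. A batch with verified labionin and one steadily growing adduct can go forward, in thiol-free buffer.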